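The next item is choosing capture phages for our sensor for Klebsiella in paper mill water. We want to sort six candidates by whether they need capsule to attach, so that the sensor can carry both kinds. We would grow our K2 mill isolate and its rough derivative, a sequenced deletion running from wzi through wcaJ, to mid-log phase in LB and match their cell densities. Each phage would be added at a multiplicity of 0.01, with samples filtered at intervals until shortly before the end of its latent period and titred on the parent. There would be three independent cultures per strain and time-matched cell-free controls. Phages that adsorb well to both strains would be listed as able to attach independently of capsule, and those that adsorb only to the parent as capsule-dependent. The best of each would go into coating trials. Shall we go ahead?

We will be counting phage that disappear from the filtrate, so we need to consider where they could go besides onto cells. They could stick to the tube or filter, or decay in LB, but the time-matched cell-free controls would lose them too. Progeny could replace the adsorbed phage, but we stop before the latent period ends. Encapsulated cells can pellet poorly and carry bound phage into a supernatant, which filtration avoids. At a multiplicity of 0.01, receptors should not run short, and titring everything on the parent keeps capsule-dependent survivors visible.

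Could shed material mislead us? Loose capsule might tie up a phage in the parent culture, but loss confined to that culture would still point to capsule recognition. Membrane vesicles might inactivate one in the rough culture, but they would generally do so through receptors also present on the cells. A phage with a depolymerase could bind, digest capsule and let go, appearing to adsorb weakly. That is possible, though such a phage would probably be a poor choice for capture anyway.

Then there is the mutant. A deletion from wzi through wcaJ removes both export machinery and the enzyme that starts capsule synthesis, so we would expect neither residual capsule nor a stockpile of stalled intermediates disturbing the envelope. The O-antigen genes lie outside that stretch. Losing capsule could uncover receptors that are normally hidden, but we require good adsorption to the parent as well, so those alone would not earn a phage its place. A phage that uses capsule when available and manages without it still fits our label. Whether any of them works when immobilised in mill water is less certain, and belongs to the coating trials.

We should go ahead as designed and take the fastest adsorbers in each class forward.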